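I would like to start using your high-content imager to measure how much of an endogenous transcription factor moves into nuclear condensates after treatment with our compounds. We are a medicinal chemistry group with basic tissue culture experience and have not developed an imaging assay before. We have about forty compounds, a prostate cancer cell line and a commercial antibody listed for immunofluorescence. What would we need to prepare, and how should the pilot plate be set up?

Start by validating the antibody, since nonspecific speckles can resemble condensates. Test 1:100, 1:300 and 1:1000, and confirm that siRNA knockdown removes the signal. You'll also need black, optical-bottom 96-well plates, an Alexa Fluor 647 secondary, Hoechst and ideally a positive control compound.

For the pilot, seed about 10,000 cells per well two days ahead, filling edge wells with PBS. Use poly-D-lysine for LNCaP, and charcoal-stripped serum if studying androgen receptor. Allow twelve wells each for DMSO and positive control, three for secondary only, and triplicates of three compounds at 0.1, 1 and 10 µM, all at 0.1% DMSO. Include unstained, treated wells to catch compound fluorescence.

An antibody may stain nucleoplasm yet miss its target inside condensates, making active compounds look inactive. Unless you already see specific puncta, also stain treated wells expressing the GFP-tagged factor. If GFP puncta form but the antibody misses them, try another antibody or fixation and recheck.

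Treat for four hours initially, fix in 4% formaldehyde for 15 minutes and permeabilise in 0.2% Triton for ten. Image 500 nuclei per well confocally at 40x or 60x, measuring the fraction of nuclear signal in puncta. Screen all forty once the controls separate reproducibly.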